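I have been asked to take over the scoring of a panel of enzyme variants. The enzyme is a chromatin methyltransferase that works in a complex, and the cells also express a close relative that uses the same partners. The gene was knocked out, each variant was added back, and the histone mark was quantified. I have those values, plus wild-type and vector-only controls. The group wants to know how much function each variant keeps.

My zero has to represent a cell in which the protein is present and assembled but does no chemistry. Vector-only cells may not represent that, because the relative has the partners to itself. EZH2 is the example I have in mind: its loss can raise EZH1 protein, and restoring EZH2 lowers it again whether or not the restored enzyme works. Subtracting a background that only unrescued cells have would make my weak variants look dead and my dead ones look inhibitory.

So I need to request a parallel run that includes an active-site mutant with its binding surfaces intact, with all constructs expressed near the endogenous level. For each replicate, I will subtract that mutant's signal from both the variant and wild type, divide the first difference by the second, and multiply by 100.

I also need blots and co-immunoprecipitations. A variant that is unstable or cannot assemble gets flagged and compared with vector-only cells.

I should not assume the effect is general, since it rests on one cell line and a correlation with EZH1. I will blot the relative in every arm and see whether my two baselines actually differ.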